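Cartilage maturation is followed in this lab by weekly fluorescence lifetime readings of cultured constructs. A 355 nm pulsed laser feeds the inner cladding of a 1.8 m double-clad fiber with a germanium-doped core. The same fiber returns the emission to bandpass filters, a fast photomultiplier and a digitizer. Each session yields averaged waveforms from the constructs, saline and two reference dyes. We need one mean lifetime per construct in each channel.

The germanium-doped core matters because it fluoresces in the same bands as cartilage, defeating the filters. Its emission comes mainly from the launch end, however, as an early burst. Cartilage emission follows one round trip later, about 18 ns here.

1. Keep the launch in the cladding, because light entering the core feeds the burst.
2. Overlay saline and construct traces. The later pulse, absent from saline, is the cartilage.
3. Open a time gate in the valley before that pulse and include five to seven lifetimes. This matters most, since a burst supplying 10% of the signal would shorten the result by about 1.8 ns.
4. Subtract the constant baseline and calculate τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I. For each channel, t₀ is one dye's gated centroid minus its known lifetime, which removes instrument and transit delays.
5. Confirm that the burst does not saturate the detector, saline is flat inside the gate, and the second dye reads correctly, because evidence across instruments is thin. If saline still decays there, subtract it or lengthen the fiber.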